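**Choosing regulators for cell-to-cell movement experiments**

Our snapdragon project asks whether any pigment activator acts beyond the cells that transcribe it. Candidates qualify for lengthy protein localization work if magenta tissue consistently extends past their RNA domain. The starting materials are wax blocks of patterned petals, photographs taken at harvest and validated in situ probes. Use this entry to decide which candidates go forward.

1. Examine a trial section with the wax intact. Magenta can last through embedding, although dewaxing and later processing remove it. If it is absent or smeared, use harvest photographs with identifiable landmarks and leave small offsets undecided.
2. **Photograph every section before dewaxing, and check each image.** The decision rests on this record, because projecting a curved petal onto a shrunken section can create an apparent gap that resembles movement. Hold exposure and white balance constant.
3. Hybridize with a sense control, then capture the same fields. The control reveals pigment masquerading as signal.
4. Overlay the pairs using anatomy, since aligning the boundaries would erase real gaps. Estimate error from landmarks left out of the fit.
5. Score each boundary independently and count intervening epidermal cells in several flowers. Only repeatable gaps exceeding the error qualify.
6. Compare with fresh tissue. Pigment retention is known only qualitatively, and any spreading could imitate movement.
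7. Check younger buds before advancing a candidate, because pigment may remain in cells that have stopped transcribing the gene.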